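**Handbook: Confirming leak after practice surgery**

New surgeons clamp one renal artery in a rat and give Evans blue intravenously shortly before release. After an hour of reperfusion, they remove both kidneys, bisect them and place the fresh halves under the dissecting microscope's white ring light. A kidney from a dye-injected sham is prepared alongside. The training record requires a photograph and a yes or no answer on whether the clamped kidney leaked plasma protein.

Leaked Evans blue shows clearly in bulk kidney tissue, although it can vanish in thin paraffin sections under brightfield, where mapping requires albumin immunostaining. These specimens are fresh halves, so judge their color directly.

1. Blot each cut face, because surface blood obscures the tissue.
2. Photograph the halves beside the sham, so that lighting and exposure match.
3. Record leak when the parenchyma is diffusely blue, because uninjured kidneys show blue vessels against pale cortex.
4. File the photograph without ordering histology, because gross color answers this question.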